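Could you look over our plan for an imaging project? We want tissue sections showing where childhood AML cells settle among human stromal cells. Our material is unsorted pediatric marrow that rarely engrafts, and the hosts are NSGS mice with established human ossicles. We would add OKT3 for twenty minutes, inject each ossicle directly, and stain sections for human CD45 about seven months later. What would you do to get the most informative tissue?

Your sections could show T cells mistaken for leukemia, from mice euthanized early for graft-versus-host disease. Brief OKT3 treatment can fail when cells enter ossicles directly and the AML grows poorly.

Use the tail vein instead, since AML reaches ossicles about as well that way without irradiation. Give 0.4–1.0 million cells, unwashed, after 15–30 minutes with 1 µg OKT3 per million. Reserve direct injection for physically T-cell-depleted material.

Data are sparse and other groups' findings vary, so check your pediatric samples by staining CD3 alongside myeloid markers in monthly blood and sections.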